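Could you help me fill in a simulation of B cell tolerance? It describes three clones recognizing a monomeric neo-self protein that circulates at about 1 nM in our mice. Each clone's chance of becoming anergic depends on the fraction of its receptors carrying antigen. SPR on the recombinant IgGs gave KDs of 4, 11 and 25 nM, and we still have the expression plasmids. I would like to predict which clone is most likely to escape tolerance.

A quick calculation from C/(C + KD) would name the 25 nM clone as the likeliest to escape, yet that clone might carry the most antigen. Soluble IgG affinities can misorder membrane receptors, even for a monomer at equal receptor density, and your simulation would inherit the error. Measure its inputs first.

Express all three as membrane immunoglobulin in B cells, alongside a nonbinding receptor. Use a Fab stain to select one narrow band of surface expression. Titrate singly biotinylated antigen from below 1 nM to saturation, then repeat with unlabeled antigen and a noncompeting detection antibody, keeping washes brief and uniform. Calculate occupancy as (signal at 1 nM − background)/(saturated signal − background).

Next, chase labeled antigen with excess unlabeled protein. Fit signal = background + amplitude × exp(−koff × t), giving a half-life of 0.693/koff.

Base the simulation on these measurements, remembering that occupancy after washing reflects retention as well as binding. Evidence for reversals is sparse, so your original order may survive. Until the cells confirm it, leave the escape prediction open.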